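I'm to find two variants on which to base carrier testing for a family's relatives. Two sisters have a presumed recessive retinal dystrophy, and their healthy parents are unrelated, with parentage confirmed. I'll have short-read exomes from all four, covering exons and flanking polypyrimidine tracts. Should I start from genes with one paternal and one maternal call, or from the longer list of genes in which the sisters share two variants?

The usual worry about relying on parents is mistaken paternity, but parentage is confirmed here.

What bothers me is that the first route throws candidates away on a yes-or-no condition before anyone examines them. Such conditions describe the tidy case, so true cases that are untidy vanish together. Drug modellers risk this when they keep only receptor models that hold a ligand in its crystal pose, since a model with an odd pose can prove best at finding active compounds.

My tidy case is a variant that the software detects in a parent. Callers stumble beside runs of one base, which polypyrimidine tracts often contain, and can label a carrier homozygous reference. One such miss would delete the causal gene. I'd have no test to offer, or might build one around an innocent pair.

So I'll take the second route, and use the parents afterward to rank and phase. I'll list every gene, with or without a disease association, in which both sisters share at least two rare heterozygous coding or splice-region variants. Pairs with one call from each parent go on top. Where neither parent has the call, I'll open all four alignments, whatever the genotype quality, and look for parental reads resembling the daughters'. Survivors get Sanger sequencing in all four before any relative is tested.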